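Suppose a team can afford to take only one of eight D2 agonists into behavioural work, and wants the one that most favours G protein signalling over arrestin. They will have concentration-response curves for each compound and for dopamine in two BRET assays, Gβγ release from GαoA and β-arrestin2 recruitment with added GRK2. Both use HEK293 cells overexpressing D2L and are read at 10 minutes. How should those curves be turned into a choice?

Start with how a curve arises. At concentration A, an agonist with functional dissociation constant KA occupies a fraction A/(A + KA) of the receptors. Multiplying by its efficacy τ gives a stimulus, S = τA/(A + KA). The cell converts that stimulus into a fraction S^n/(1 + S^n) of its available response. Substitution gives the operational model:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Here Em is the system maximum and n is the slope. For n = 1, the fractional plateau is τ/(1 + τ) and the EC50 is KA/(1 + τ). Once τ is large, raising it shifts the curve leftward while hardly lifting it.

In cells like these, very weak agonists can indeed reach dopamine's GαoA plateau, at widely different potencies. My bet is that efficient coupling makes τ large even for them. A full GαoA curve beside a low arrestin curve does not establish bias.

Now divide the fractional plateau by the EC50. The result is τ/KA, which stays informative near the ceiling. This leads to the procedure.

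1. Run dopamine and the weak agonist aripiprazole to about 10 µM in both assays, since laboratories do not all get the same pattern. Wherever their maxima coincide, stop ranking by height.
2. Take the efficacy order from arrestin, where maxima range from roughly a tenth of dopamine's to full.
3. Fit each pathway to the model, sharing Em and n across agonists, to estimate log(τ/KA).
4. Subtract dopamine's value from each compound's within each pathway, cancelling gain common to that assay.
5. Subtract the arrestin difference from the GαoA difference, propagate the errors, and test against zero. The antilog is the fold bias.
6. Label the result as GαoA versus arrestin, since real bias there can be undetectable with Gαi1.

Advance the compound with the largest value convincingly above zero. If none qualifies, nominate none as biased.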